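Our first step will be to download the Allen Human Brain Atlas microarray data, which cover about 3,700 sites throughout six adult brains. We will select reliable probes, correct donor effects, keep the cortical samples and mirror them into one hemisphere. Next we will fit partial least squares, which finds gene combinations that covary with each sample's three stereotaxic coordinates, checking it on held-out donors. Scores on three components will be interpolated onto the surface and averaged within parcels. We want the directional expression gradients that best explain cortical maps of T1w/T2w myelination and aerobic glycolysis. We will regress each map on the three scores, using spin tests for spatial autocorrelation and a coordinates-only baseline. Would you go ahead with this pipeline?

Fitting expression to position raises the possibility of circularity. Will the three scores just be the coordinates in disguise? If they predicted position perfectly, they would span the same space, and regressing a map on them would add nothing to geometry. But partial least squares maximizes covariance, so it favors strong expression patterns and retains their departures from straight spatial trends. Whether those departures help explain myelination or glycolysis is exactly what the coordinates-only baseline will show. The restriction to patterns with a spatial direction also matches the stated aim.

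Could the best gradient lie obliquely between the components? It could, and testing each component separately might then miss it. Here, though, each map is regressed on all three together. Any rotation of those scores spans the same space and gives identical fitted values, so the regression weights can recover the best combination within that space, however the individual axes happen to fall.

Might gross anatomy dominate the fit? That is presumably why only cortex is kept, since cerebellum and subcortex differ greatly from it. Yet this method seeks covariance with position, so differences between structures could also be useful signal. If cortical gradients are segments of longer axes, fitting cortex alone would estimate them from a narrow range. Both stories are plausible, and thinking harder will not separate them.

It took an experiment to find that including noncortical samples tends to improve the explanation of these two cortical maps. The support is limited to a single atlas, and the longer-axis account remains an interpretation. Fitting both ways is a cheap test.

I would therefore make a whole-brain fit the primary analysis, with donor correction applied jointly across structures and hemispheres mirrored as planned. Only after computing scores would I restrict to cortex. Keeping the held-out donors, spin tests and coordinate baseline, I would bootstrap its gain in explained variance over the cortex-only version. I expect a gain, with moderate confidence.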